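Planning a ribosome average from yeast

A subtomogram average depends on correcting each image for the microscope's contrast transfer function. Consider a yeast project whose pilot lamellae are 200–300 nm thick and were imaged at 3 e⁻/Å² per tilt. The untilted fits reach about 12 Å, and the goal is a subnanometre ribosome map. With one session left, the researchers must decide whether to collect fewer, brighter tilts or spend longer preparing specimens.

The effort is better spent on thinner lamellae. Brighter images, up to about 9 e⁻/Å², earn higher fit scores with little gain in fitted resolution, apparently because rings from different depths cancel. Fewer tilts also make alignment harder.

Plot each pilot's untilted fit resolution against its local tomogram thickness, and read off a milling target. Where the plot falls short, begin at roughly 180 nm or below. Retain 3° steps. As thickness is a correlate rather than a guarantee, confirm longer fits early in the session.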